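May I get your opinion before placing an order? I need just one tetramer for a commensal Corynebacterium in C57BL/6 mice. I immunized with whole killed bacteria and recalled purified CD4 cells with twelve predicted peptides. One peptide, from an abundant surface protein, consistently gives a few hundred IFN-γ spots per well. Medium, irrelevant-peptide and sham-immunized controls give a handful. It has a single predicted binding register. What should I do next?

Go ahead and order it. Bacterial priming causes trouble when cells for each epitope are too scarce to detect, and then it helps to prime with peptides and recall with bacteria. Your hundreds of spots show that these cells are plentiful. Since bacteria primed them, you also have evidence of natural processing, so another screen is unnecessary.

Next, colonize mice by your intended route and magnetically enrich tetramer-binding cells from the draining nodes. Look for more CD44-high CD4 binders than in sham-treated animals, with minimal CD8 staining, to confirm that colonization primes them too.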